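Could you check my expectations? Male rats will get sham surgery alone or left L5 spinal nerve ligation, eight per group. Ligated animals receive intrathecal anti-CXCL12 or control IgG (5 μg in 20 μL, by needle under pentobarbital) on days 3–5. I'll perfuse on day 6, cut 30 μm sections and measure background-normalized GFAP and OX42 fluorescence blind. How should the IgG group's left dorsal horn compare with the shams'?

The first thing I notice is that your shams get no injections, so the IgG group differs from them by three lumbar punctures, three extra anaesthetics and 15 μg of foreign antibody, as well as by the ligation. Microglia carry Fc receptors and needles can irritate the meninges, so could the injections themselves raise your markers?

To change the answer, they would have to produce something comparable to the response to ligation, and that response is very strong. Five micrograms is a modest dose, and clean, nonbinding IgG does little to cross-link Fc receptors. Three days from first dose to perfusion is also too short for much of an antibody response against it. A standard lumbar puncture enters among the cauda equina roots, well below the cord segments you will section. Any mild reaction should be diffuse and bilateral, whereas ligation concentrates its effect where the injured left L5 afferents terminate, and your sections will show both sides. The injections might add a little to the difference, but they are very unlikely to account for it. For your treatment comparison, both ligated groups share them anyway.

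So I'd expect both markers to be clearly higher in the IgG group's left dorsal horn than in the shams'. OX42 should show the more striking change, because day 6 is around the peak of the microglial response. You should see more numerous microglia with enlarged bodies and short, thick processes, especially in the superficial to middle laminae at L5. GFAP should also be raised, with thickened astrocyte processes, though probably less dramatically because that response builds more slowly and lasts longer. The shams should have finely branched microglia and lower, roughly symmetrical staining.

Average the sections within each rat, so that n is eight, and use the IgG group's elevated signal as the reference for judging whether anti-CXCL12 reduces glial activation.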